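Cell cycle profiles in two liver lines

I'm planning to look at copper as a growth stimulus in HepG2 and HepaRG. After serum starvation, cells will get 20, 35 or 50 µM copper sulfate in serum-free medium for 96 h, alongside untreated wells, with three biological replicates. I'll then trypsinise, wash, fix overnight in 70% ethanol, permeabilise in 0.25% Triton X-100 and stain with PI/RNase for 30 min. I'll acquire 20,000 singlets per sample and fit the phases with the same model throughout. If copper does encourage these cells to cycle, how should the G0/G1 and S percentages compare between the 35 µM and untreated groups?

Your percentages describe the cells that survive and reach the cytometer, so the main thing to consider is whether copper changes that population in another way. Without serum albumin to bind it, copper is more available, and four days could kill some cells. Selective loss of G1 cells, or stalling in S, could then resemble stimulation. However, raising S from 15% to 25% purely by killing other cells would require losing roughly 40% of the culture while sparing every S-phase cell. That would be conspicuous, and liver-derived lines handle copper relatively well through metallothionein and export. At 35 µM, toxicity on that scale is less likely than modest stress. A cell count at harvest and a look at the sub-G1 fraction would expose it.

The other possible mismatch is density, since stimulated wells could become crowded and slow down before 96 hours. That would shrink the difference, but growth without serum is slow, so it should matter little if you seed subconfluently. Provided your untreated wells get the same serum-free medium and changes, starvation time is matched. Fixation, Triton and staining are shared too, and copper remaining after washing should not appreciably affect PI.

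If copper encourages cycling, you should see a lower G0/G1 percentage and a higher S percentage at 35 µM than in untreated cells, possibly with a rise in G2/M. Compare each line with its own control, because their baselines and the size of the shift may differ.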